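A microbiologist naturally assumes that a repeatable PCR band with the right sequence proves that an isolate carries a gene. But trace DNA from elsewhere gives the same band and sequence, even after restreaking. Every confirmation inherits the original template, so it takes a different measurement, copies per genome, to reveal the mistake.

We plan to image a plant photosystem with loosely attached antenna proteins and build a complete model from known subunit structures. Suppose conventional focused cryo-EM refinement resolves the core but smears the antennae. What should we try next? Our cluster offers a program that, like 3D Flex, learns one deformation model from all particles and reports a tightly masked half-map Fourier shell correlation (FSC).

Both halves would inherit that model, much as band and sequence inherit a template, and inherited errors survive comparison. In 3D Flex this probably explains spurious correlation that masking can hide. For this program it is only a suspicion, but we could end up assigning pigment orientations to noise. Try it as follows.

1. Keep the focused reconstruction as a control.
2. Calculate FSCs from both sets of unfiltered half-maps, without a mask and with the same tight mask.
3. Look for a high-frequency plateau or bump confined to the new unmasked curve. If there is none and density improves, build to local resolution.
4. If there is one, use the new map only to dock antennae, filtered well short of its onset, and refine the complete, restrained model against the focused map.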